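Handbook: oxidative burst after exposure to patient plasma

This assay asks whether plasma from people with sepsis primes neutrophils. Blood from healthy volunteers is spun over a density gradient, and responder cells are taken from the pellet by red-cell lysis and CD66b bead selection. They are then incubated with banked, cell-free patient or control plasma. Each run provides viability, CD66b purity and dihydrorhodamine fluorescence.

CD66b purity can mislead when cells are selected from septic PBMCs, where CD66b-low monocytic cells may bind the beads too. Here the cells come from a healthy donor's granulocyte pellet, and patients contribute only plasma. The ordinary purity check is appropriate.

1. Confirm that viability and CD66b positivity both reach our 95% threshold, because dying or unrelated cells distort the response.
2. Start promptly and pipette gently, because neutrophils age quickly and handling activates them.
3. Divide each donor's cells between patient and control plasma, matching concentration, anticoagulant and incubation time. This keeps donor and handling differences out of the comparison.
4. Load the dye, then test each condition with and without fMLP. Priming appears as a stronger response to this second stimulus.
5. Include a PMA tube to show that the cells can produce a burst.
6. Compare median fluorescence above the matching unstimulated tube, accounting for responder donor. Count each plasma donor once, since replicate wells are not independent.

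Report the outcome as the effect of plasma on the neutrophil oxidative burst.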